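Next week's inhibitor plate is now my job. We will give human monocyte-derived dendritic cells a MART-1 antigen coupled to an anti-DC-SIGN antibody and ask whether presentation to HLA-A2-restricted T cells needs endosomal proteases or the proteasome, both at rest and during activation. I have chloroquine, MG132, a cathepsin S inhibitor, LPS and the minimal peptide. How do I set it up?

Every condition needs a companion well for HLA-A2 and viability staining. Peptide can't do that job, since chloroquine can lower surface MHC-I in these cells and leave the peptide response intact. That rests on little evidence, and its functional importance is unknown, so I'll measure it under my own conditions.

I'll make two identical blocks, one receiving 100 ng/ml LPS with the antigen. With this receptor, LPS can reveal proteasome and cathepsin S dependence that resting cells lack.

Within each block, wells get vehicle, 25 µM chloroquine, 10 µM MG132 or 5 µM cathepsin S inhibitor, starting 30 minutes ahead of a three-hour antigen or peptide pulse. Then I wash, stain the companions and add T cells to the rest. I'll take CD107a/b at 45 minutes and interferon-γ at 16 hours from parallel wells.

Inhibition with all controls intact points to processing. If HLA-A2 slips, my first follow-up is peptide diluted below saturation to match the antigen signal. Should that hold, I'll lean toward processing and confirm separately. Should it slip too, I won't use that drug to name the route.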